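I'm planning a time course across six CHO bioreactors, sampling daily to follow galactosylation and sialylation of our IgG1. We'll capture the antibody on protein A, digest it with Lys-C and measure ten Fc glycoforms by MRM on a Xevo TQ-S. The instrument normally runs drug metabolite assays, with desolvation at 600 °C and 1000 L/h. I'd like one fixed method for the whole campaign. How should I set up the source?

Start with desolvation temperature, gas flow and capillary voltage. On this instrument, your glycopeptide sheds fewer sugars in the source as these are lowered, with capillary voltage mattering least. Tuning cone voltage and offset for sensitivity does not significantly change that loss, so a flat cone ramp could leave you underreporting sialylation all campaign.

1. Choose a sialylated glycoform and separate it chromatographically from the native form with one fewer sialic acid, or use a pure standard.
2. At the parent's retention time, integrate the parent, P, and the form missing one sialic acid, D. Calculate F = D/(D + P), and look there for other smaller glycoforms too.
3. Lower temperature, gas and capillary voltage together, following F and P.

For the 4+ ion at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV. Expect negligible fragmentation with no sensitivity penalty when monitoring m/z 138. With different chromatography, first compare triplicate injections at current settings, with only cone and offset lowered, and with only heat, gas and capillary lowered. Tune whatever reduces F, then lock the method.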